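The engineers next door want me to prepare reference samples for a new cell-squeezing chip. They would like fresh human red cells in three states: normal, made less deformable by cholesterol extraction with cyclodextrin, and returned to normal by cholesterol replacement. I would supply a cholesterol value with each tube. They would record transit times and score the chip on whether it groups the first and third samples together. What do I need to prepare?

The third tube is the difficulty. Putting cholesterol back into depleted human red cells can give a perfectly normal total while the cholesterol-rich rim domains are still gone and the cells still struggle through filters. If I labelled that tube normal from its cholesterol value, a chip that correctly detected the defect would be marked wrong.

Each tube therefore needs a mechanical measurement that doesn't depend on the chip. I'll measure passage through 1.2 µm filters as well as cholesterol, on the day the engineers use the cells. Pictures of the domains wouldn't be enough, since their return hasn't been shown to predict normal filtration. I'll also run both measurements on a fourth portion of the same blood, given a cyclodextrin–cholesterol blend that keeps content constant. If that portion filters poorly, I'll check my reagents and technique before handing anything over.

With that control in order, the third tube gets labelled recovered only if its cholesterol and filterability both match the untreated cells. If only cholesterol matches, I'll label it as having normal content and poor filterability, and tell the engineers to use the untreated cells as their normal reference.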